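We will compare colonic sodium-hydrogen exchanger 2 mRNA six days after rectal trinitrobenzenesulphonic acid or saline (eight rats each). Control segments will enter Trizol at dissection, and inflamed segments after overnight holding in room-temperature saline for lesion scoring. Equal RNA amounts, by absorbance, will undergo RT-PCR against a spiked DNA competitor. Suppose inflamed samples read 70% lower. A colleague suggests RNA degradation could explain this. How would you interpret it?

Your colleague is right, and the 70% fall could not be attributed to colitis. Degradation could account for some or all of it.

Only the inflamed segments spend a night in room-temperature saline, so handling is completely confounded with treatment. Excised colon becomes hypoxic, releases RNases and sheds its surface epithelium within hours, and that epithelium is where much of the NHE2 mRNA resides. Ulceration and luminal bacteria would accelerate the damage. Controls are protected at dissection, so the bias points in exactly the direction of your result and could readily be that large.

Neither normalisation step corrects it. Fragmented RNA still absorbs at 260 nm, so equal absorbance does not mean equal amounts of amplifiable transcript. The DNA competitor controls for PCR efficiency, but it experiences neither the overnight decay nor reverse transcription. Eight rats per group would simply make the bias reproducible. A reference transcript would not reliably rescue these samples either, because transcripts decay at different rates and epithelial loss is selective.

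Change the collection so that both groups are handled identically. Split each segment lengthwise at dissection, put one strip straight into Trizol or liquid nitrogen, and score the other, or photograph and score it immediately. Confirm comparable RNA integrity on a gel or by electropherogram. A fall that persists under those conditions would support lower NHE2 mRNA in inflamed colon.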